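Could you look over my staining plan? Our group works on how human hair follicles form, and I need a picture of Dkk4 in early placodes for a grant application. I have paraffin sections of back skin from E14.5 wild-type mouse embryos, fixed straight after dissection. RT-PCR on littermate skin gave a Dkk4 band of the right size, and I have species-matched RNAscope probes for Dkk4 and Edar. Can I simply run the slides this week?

Yes, run them with the standard protocol. Dkk4 becomes a problem when people look for it in uncultured human fetal skin. There it is essentially undetectable in sections, even when RT-PCR gives a band, and the probe has to be validated on explants stimulated with WNT3A and RSPO2. Your sections are from mouse embryos, whose placodes express Dkk4 abundantly, and primary placodes are present on the back at E14.5. You have no need for explants.

1. Pick sections that cut squarely through the epidermis, so that the thickenings are easy to recognise.
2. Hybridise Dkk4 and Edar together or on neighbouring sections.
3. Include the usual housekeeping probe and negative control probe.
4. Image placodes and the epidermis between them at identical settings, in several embryos.

Expect strong Dkk4 signal concentrated in the Edar-positive placodes. If it is missing, treat that as a likely technical fault and check the probe, pretreatment and detection channel. Label the picture as mouse skin in the application, since it does not predict the human pattern.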